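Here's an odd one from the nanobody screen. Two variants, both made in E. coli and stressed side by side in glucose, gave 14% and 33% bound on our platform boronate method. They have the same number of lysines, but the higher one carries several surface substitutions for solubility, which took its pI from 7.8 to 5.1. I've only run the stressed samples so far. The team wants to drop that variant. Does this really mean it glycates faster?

Not on this evidence, so I'd keep the variant for now. Boronate columns also retain proteins through charge and hydrophobic interactions, and a platform method may behave quite differently at pI 5.1 and 7.8.

My first suspect is different background binding. A real increase is also plausible, because nearby acidic residues can promote glycation at particular lysines even when the count is unchanged. Less likely is sticky aggregate formed during stress, which SEC would reveal.

Run both variants unstressed, ideally alongside controls incubated without glucose. Desalt everything identically, since leftover glucose competes for the column. If the acidic variant already reads around 20% and the other near zero, the gap is essentially background. If both start low and rise only with glucose, it's probably real.

Intact MS on the stressed and unstressed samples should settle it. Compare the increase in +162 Da species, and don't count the +178 Da gluconoylation common on His-tagged E. coli proteins, which may also bind boronate.

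If it's background, check the loading buffer, since high salt and magnesium can make acidic proteins stick nonspecifically. Omit any magnesium and lower the salt toward 100 mM ammonium acetate alone, as far as repeatability allows. Nanobodies may respond differently, so judge each change against the unstressed controls. If that fails, try 50 to 300 mM NaCl, or rank by MS instead. If it's real, check antigen binding after stress and map the site. A single lysine to arginine change may fix it while keeping the solubility gain.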